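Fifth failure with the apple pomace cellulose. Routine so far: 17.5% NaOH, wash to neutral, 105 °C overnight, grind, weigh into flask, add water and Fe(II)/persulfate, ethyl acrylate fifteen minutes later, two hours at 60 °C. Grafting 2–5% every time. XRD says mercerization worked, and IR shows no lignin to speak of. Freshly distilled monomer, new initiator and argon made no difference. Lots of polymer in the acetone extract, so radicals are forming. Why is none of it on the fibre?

The likeliest culprit is drying at 105 °C and then grafting without reswelling. Mercerized cellulose hornifies badly: its pores collapse and reopen only slowly in water, so polymerization happens outside the fibre. XRD would still show cellulose II.

Stir 0.5 g slowly in 100 mL of water for 24 hours at room temperature, then graft in that same water. Use equimolar Fe(II) and persulfate, starting at a few millimolar. Your fifteen minute wait should be fine, as should air under a condenser.

Soaking may not fully undo such hot drying, and even NaOH may only partly restore the fibre. So also keep a fresh batch wet after washing, and dry only a separate portion to find its solids content.

Run unsoaked, soaked and never-dried cellulose in duplicate, keeping 60 °C and two hours. Include a monomer-free blank, because lost fines can hide real weight gain, and check that the ester band near 1730 cm⁻¹ has grown after extraction.

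If swollen fibre still gives mostly homopolymer, soak it in roughly 5 mM Fe(II) for 30 minutes, filter and rinse briefly so that the iron left is on the fibre. Per gram of dry cellulose, add 50 mL of water and 2 to 3 g of ethyl acrylate, stir for fifteen minutes, then add persulfate last, to about 10 mM.

If grafting stays low, try 5 mM ceric ammonium nitrate in 0.1 M nitric acid at 30 °C under argon on never-dried material, which generates radicals directly on the cellulose.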